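Antibody staining of plant sections is supposed to reveal where each wall sugar lies. I've been reading that a high-salt buffer suited to one antibody series can leave others faint, probably because salt weakens their binding. Anyone using a single buffer throughout might decide that the sugar is scarce.

My other reading concerns vesicles from adrenal granules. Their ATP uptake benefits from a little chloride but collapses with more, and the optimum depends on ATP concentration. Nobody knows why, so I can claim only a shared pattern: an ingredient fixed by habit helps determine the result.

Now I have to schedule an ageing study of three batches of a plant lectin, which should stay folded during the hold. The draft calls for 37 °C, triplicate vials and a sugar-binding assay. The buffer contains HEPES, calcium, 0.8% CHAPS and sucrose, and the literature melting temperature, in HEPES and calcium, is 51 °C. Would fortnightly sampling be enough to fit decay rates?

My unexamined ingredient, corresponding to the salt and chloride, is CHAPS, present in such excess that slight binding could change the balance between folded and unfolded protein. If it favours unfolding, much of the activity might vanish before day 14. I would blame the batches, just as the microscopist blames the tissue, and extra sampling would only describe the wrong process more precisely.

There is reason to suspect this. The wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold melts near 37 °C in 0.75% CHAPS, against about 49 °C without, and belongs near 25 °C. The detergent is only the probable cause, and other proteins shift either way.

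I can't swap buffers as the microscopist can, because this formulation is under test. Before booking anything, I'll scan tryptophan fluorescence from 20 to 95 °C with and without CHAPS. I'll hold 10–12 °C below the formulation's midpoint, making sure that is below onset, and sample on days 0, 1, 3 and 7 against −70 °C references before going fortnightly.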